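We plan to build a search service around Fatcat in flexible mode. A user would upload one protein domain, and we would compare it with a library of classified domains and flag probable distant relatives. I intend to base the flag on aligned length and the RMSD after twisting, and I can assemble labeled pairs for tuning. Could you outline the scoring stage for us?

Recalculate every hit's RMSD from one rigid superposition. Take Fatcat's N matched residue pairs, retrieve their Cα positions from the untwisted input files, and fit them all at once with the Kabsch algorithm.

The reason comes from Matt and FlexProt. When they compare distant domains, bending makes decoys fit much more closely too, and bent RMSD discriminates worse than rigid RMSD, despite restrictions on the bends. Fatcat's effort to minimize twists might help, but that protection is unproven, so rigid scoring is the place to start for your service.

Rank hits by RMSD − mN, lowest first. Tune m and the flagging threshold to exclude as many random unrelated pairs as possible while flagging at least 90% of true relatives.

Because you are using a different aligner, check sensitivity and false hits on withheld superfamilies, including decoys with similar sequences. See whether the relatives you lose have large hinge motions. Build the first version with Fatcat supplying the correspondences and the single fit supplying the RMSD.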